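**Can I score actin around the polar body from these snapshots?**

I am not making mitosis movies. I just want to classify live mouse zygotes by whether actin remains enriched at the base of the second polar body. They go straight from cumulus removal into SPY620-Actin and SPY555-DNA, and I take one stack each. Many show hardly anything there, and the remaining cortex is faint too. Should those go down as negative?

Calling them negative could mistake poor staining for absent actin. Your zygotes still have their zona pellucida, and removing it reportedly boosts labeling considerably, small as these probes are.

Repeat with a fresh batch. Dip them in acid Tyrode's under observation, pull them out once the zona goes, rinse promptly in KSOM, and add the dyes afterward. Retune exposure, because the old setting may clip. This tip rests on a single qualitative report, so image some unstripped siblings at the same unsaturated settings. Don't read brightness differences between those preparations as biology.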